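Cells that escape an intervention preserve the function it was meant to remove.

In mouse retina, the gene-deleting tool Rx-cre can work completely on the side nearest the nose but patchily elsewhere. Sections cut through the patchy regions make an essential gene seem partly optional.

In the brain, another such tool, Htr3A-Cre, marks many neurons that nonetheless keep the receptor it should eliminate. Nobody knows why, but averaging all marked cells understates the receptor's importance.

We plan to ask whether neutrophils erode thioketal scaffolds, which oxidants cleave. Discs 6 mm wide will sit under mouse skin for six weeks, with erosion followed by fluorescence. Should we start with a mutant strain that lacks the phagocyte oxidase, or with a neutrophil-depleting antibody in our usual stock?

Antibody treatment also has uneven reach: blood can resemble the well-deleted side of the retina while the implant keeps working cells. We can't analyse those escapers separately, as one can with neurons, because they act on the same disc. Neutrophils could thus be wrongly cleared.

Continued erosion after depletion doesn't establish that other cells are responsible. Hyaluronic acid barely responds to depletion, probably because a remnant suffices, yet persists without the oxidase. Suspect the same of thioketals, and start with the mutant.

1. Compare gp91phox-deficient mice with controls matched for sex and background.
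2. Irradiate normal mice, transplant stem cells, and see whether erosion pauses until neutrophils reach the discs.
3. Include oxidized alginate, whose hydrolysis should be unaffected.
4. If both tests agree, report support for a neutrophil role without excluding macrophages.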